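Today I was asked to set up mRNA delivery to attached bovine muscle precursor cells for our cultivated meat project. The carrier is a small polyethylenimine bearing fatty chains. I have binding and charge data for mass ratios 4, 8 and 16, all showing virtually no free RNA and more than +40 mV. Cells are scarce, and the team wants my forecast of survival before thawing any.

I cannot forecast that without diameters. Ratio 4 might hold all the RNA and still aggregate, making it harsher and more potent than ratio 16, probably because big particles land on cells sooner. Sizing costs no cells, so I will do that first, using our normal incubation time. Anything micron-sized gets a twin mixed at pH 5.4 from the same quantities. I will compare the pair on cells, with buffer and polymer also tested separately. A smaller, gentler twin would implicate aggregation. I need that check because the evidence comes from quite different cells.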